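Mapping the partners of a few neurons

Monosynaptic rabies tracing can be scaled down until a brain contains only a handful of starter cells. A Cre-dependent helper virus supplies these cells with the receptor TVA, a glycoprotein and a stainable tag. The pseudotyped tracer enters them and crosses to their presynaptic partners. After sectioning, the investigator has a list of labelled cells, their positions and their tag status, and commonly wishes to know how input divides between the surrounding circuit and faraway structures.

Always measure labelling in several identically treated animals lacking Cre, with equal survival time, and subtract their mean from the local count alone. Helpers, including split-ATG versions, leak enough receptor to admit tracer into nearby cells that show no tag. Counted naively, these can double a sparse local tally or account for all of it. Distant structures are spared, as the controls should confirm. Report (mean local − mean control)/mean distant, then repeat the calculation for each brain using the largest control count. Assert local dominance only when it holds after both subtractions.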